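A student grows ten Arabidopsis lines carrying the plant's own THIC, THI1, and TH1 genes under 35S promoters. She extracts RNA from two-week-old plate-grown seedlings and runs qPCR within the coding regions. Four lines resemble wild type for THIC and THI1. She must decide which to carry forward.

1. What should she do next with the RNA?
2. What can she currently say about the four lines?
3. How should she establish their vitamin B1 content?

1. She should measure each transgene separately, using a transcribed region unique to its construct and confirming that wild type is negative. She calibrates these signals to a weak confirmed overexpressor and totals to wild type, never subtracting between scales.

2. They may have active transgenes and over tenfold more free thiamin, so she should retain them. Her original primers also count native transcripts, which apparently decline as the pathway speeds up. Thiamin pyrophosphate (TPP) represses THIC through a riboswitch, while THI1 can drop without one. This explanation rests on slim, indirect evidence, and assaying native-only untranslated regions would test it.

3. She should collect RNA and metabolites from shared plates at a fixed hour, then measure thiamin, its monophosphate, TPP, and the precursors HMP and HET by LC–MS/MS. Treating half of each extract with phosphatase reveals the phosphorylated pools by difference. Treated thiamin should equal the three vitamers' molar sum, which is total B1. She reports free thiamin separately because this small pool can multiply with little change in the total.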